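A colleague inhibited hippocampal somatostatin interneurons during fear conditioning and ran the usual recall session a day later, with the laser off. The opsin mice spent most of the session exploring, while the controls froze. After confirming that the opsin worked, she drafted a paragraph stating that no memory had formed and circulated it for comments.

The draft goes beyond the evidence, which shows only poor natural recall. Inhibition during shocks probably changes which principal cells hold the memory, and retrieving it may require the same inhibition.

She should repeat the inhibition, without shocks, in both the conditioning context and a distinctly new one, in counterbalanced order. Each session needs a two-minute baseline, three minutes of light delivered as in training, and two minutes of recovery. Her measure is percent freezing under light minus baseline, compared with equally shocked and illuminated fluorophore-only animals. Opsin animals shocked without light will reveal whether inhibition causes freezing without pairing.

Neither context is sufficient alone. Somatostatin inhibition can elicit freezing in new surroundings, yet other manipulations may restore it only in the original ones. In the original context, however, natural recall can mask a rise, and inhibition can disrupt that recall.

A reversible increase in either place that depends on pairing would overturn her claim. The effect has not been consistent across laboratories, so she should check for it before rewriting the paragraph.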